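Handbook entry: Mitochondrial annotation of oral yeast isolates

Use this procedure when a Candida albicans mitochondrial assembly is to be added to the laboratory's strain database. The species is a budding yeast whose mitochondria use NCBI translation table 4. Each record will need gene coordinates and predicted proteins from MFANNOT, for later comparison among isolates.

1. Note the organism's code. MFANNOT can misplace 5′ ends at AUA codons when budding yeasts are run under table 3, which calls for a comparison with table 4. This species already uses table 4, so that concern does not apply.
2. Run MFANNOT once under table 4, since that setting serves for both boundaries and translation.
3. Inspect starts and lengths against curated homologs as usual, because truncations and intron errors can still need manual correction.
4. Enter the coordinates and proteins from this run, with no separate translation.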